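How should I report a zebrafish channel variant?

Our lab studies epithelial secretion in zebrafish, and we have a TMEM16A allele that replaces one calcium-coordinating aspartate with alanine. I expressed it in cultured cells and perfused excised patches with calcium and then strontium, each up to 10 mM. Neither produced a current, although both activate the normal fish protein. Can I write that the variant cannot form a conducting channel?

You might be blaming the pore for a damaged sensor, since one lost ligand can disable both ions. A useful control is whichever activator the mutation spares most, even a feeble one on wildtype. In mouse TMEM16A, cadmium is around 1,000 times less potent than calcium, but it opens mutants that fail your test, with no cysteine substitution required. Fish may differ, so screen dissimilar ions on both proteins, including up to 10 mM chelator-free CdCl₂ applied last. A reversible current that untransfected patches lack demonstrates conduction, while continued silence settles nothing.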